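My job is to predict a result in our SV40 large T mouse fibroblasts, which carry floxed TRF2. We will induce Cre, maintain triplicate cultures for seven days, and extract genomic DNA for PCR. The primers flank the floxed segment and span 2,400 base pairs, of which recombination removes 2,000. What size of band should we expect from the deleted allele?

A week of severe damage in cells whose checkpoint is merely inhibited makes me stop, since a strong signal can draw a substantial response from whatever activity is left. Large T fibroblasts aren't p53-null. After TRF2 deletion they induce p53 targets and cease dividing, probably because enough p53 escapes restraint. That may well happen in these dishes.

To mislead me, though, it would have to affect the thing I am predicting, as it would if I were forecasting Cdkn1a expression or cell number. I am predicting a length of DNA, fixed by the primers and recombination sites. An arrested cell carries the same junction as a dividing one.

So I expect 400 base pairs. I will run the ordinary PCR beside undeleted DNA and read the band against a ladder.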